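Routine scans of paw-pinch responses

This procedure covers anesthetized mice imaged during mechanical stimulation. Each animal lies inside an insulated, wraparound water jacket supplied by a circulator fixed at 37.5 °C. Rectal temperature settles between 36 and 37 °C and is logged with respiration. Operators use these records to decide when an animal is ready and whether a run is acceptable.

Warming can itself become noxious when water is turned well above core temperature to support a mouse through a small floor contact. Our jacket surrounds the body and its supply is fixed at 37.5 °C, so it cannot heat skin to the 40–42 °C range where heat nociceptors begin responding. Standard rectal monitoring is appropriate.

1. Start the circulator before induction and confirm flow, because mice cool quickly once anesthetized.
2. Close the jacket without squeezing the chest, so that it retains heat and allows free breathing.
3. Insert the lubricated, calibrated rectal probe to the standard depth and secure it, since a shifting probe gives misleading trends.
4. Begin stimulation once temperature is steady within 36–37 °C and breathing is regular, because physiological drift alters the blood oxygenation signal.
5. Pause if temperature falls and look for a kinked hose or open flap, as either reduces warming.
6. Accept runs that meet the usual physiological and image criteria, and save the water setting with the logs so that others can reproduce the conditions.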